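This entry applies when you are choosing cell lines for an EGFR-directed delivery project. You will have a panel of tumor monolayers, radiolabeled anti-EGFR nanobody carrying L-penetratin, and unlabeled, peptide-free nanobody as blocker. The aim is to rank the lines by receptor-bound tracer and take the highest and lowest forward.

1. Include verified EGFR-free cells, ideally matching knockouts, and assay everything identically with and without blocker. Plain nanobody partly blocks this tracer even on nominally negative HEK293 cells, so blocking alone guarantees no minimum of receptor binding.
2. Compute total minus blocked counts throughout. Knockout differences exceeding replicate scatter reveal receptor-independent signal that could distort the ranking.
3. Where these appear, first try parent difference minus knockout difference. Call this an estimate, because it is unvalidated and assumes matching displaceable backgrounds.
4. Choose lines with the estimated and uncorrected rankings side by side.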